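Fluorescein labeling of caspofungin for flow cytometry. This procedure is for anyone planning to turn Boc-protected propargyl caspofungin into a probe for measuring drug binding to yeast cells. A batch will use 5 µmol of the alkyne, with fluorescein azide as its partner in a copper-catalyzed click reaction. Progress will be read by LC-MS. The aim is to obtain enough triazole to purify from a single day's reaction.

The essential addition is 2,2′-bipyridine. Do not leave it out on the grounds that the amines are protected. This alkyne can give no product in a ligand-free mixture, and bipyridine can turn that into a recovery of about three quarters of the theoretical amount.

1. Confirm that you have the Boc-protected compound. The good yield applies to this form, and the ligand should not be assumed to replace protection.

2. Dissolve 5 µmol of it with 10 µmol of fluorescein azide, using enough DMF to finish at 625 µL. The alkyne will then be at 8 mM, with two equivalents of dye to drive its consumption.

3. Add 1 µmol of bipyridine together with 1 µmol of copper(I) iodide and 2 µmol of sodium ascorbate. Having the ligand there immediately avoids risking the batch on a catalyst that may do nothing. Ascorbate returns oxidized copper to its active state. Treat these three quantities as provisional, because the exact loadings are not established.

4. On your first run, also assemble a 20 µL control from an extra 0.16 µmol of alkyne. Match every concentration, but omit bipyridine. The ligand's effect is not consistent across labs, so it needs confirming with our stocks.

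5. Cap both vials, wrap them in foil to protect the dye, and stir them in the same block. Allow either four hours at room temperature or two hours at 60°C. Whether heating helps is still an open point, so let conversion guide you.

6. Analyze both by LC-MS, comparing triazole with unreacted alkyne. Record any advantage as a benefit of the ligand. The comparison cannot establish that the peptide captures copper.

7. Isolate the conjugate by preparative HPLC to remove free dye, which would interfere with cytometry. When the control lags behind, retain bipyridine for all later batches.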